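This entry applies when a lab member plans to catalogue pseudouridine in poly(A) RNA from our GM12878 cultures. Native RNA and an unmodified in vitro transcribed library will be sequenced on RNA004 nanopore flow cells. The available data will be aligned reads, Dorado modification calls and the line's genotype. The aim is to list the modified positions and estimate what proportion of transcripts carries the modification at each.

1. Process both libraries with the same Dorado pseudouridine model and thresholds. Otherwise the control's errors will not represent the sample's.

2. Remove genomic variants, because an inherited C can masquerade as a modification signal. Require at least 20 reference-matching reads per position to limit sampling noise.

3. Do not make U-to-C mismatch a condition of acceptance. This choice matters most. Some synthetic sites that are entirely pseudouridine miscall in only a few percent of reads, although Dorado detects them readily. Expect most GM12878 calls to lie under 20% mismatch. How many of those are real is unknown.

4. Check both signals in your run, since laboratories disagree about this behaviour. Tabulate C fraction and Dorado occupancy in both libraries at several sites independently known to be highly modified in this line. High Dorado values with little mismatch confirm that the filter stays off. Mismatch well above the control can be cited as support, though never as occupancy. If both are low, run a synthetic standard before reporting any site as negative.

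5. Calculate occupancy as M/U, where U is the number of reference-matching reads and M is the number of those called modified. Where C calls are common, also report (M + C)/(U + C). Pseudouridine can cause those calls, but nobody has established which figure is more accurate.

6. Subtract the control's false-positive rate for the 9-mer centred on the site, because unmodified sequence also attracts calls. Keep adjusted values of 20% or more. Expect the subtraction to cost roughly a fifth of the calls.

7. Look for independent support, such as a GM12878 chemical map, since Dorado's accuracy across contexts and at partial occupancy remains unsettled. Mark supported sites as high confidence. Chemical maps disagree with one another, so keep the unsupported sites in the catalogue as candidates.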